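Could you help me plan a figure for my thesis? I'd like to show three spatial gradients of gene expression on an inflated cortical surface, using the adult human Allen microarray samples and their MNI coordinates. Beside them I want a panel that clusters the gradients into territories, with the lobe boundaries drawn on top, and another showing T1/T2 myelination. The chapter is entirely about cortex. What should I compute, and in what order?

Make cropping to cortex part of drawing the figure, after the model is finished. Start with all the samples, including cerebellum, brainstem and subcortex, and run a three-component partial least squares with expression as predictors and MNI coordinates as responses. Calculate the expression scores, select the cortical samples, and interpolate their scores onto your surface. Cluster those three maps for the territory panel. To put a number beside the myelin panel, average everything in one parcellation and regress T1/T2 on the three gradients jointly.

Trimming the samples first seems tidier for a cortical chapter, but it gives different gene weights and therefore a different picture of the cortex.

Is this sure to work? For this atlas, you can rely on the whole-brain gradients explaining myelination better, and on their clusters following the lobes more closely, than cortex-only ones. Don't expect an improvement for every panel you might add, because for several other cortical maps there is no clear winner. Go ahead, and caption the figure as fitted on the whole brain and displayed on cortex.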